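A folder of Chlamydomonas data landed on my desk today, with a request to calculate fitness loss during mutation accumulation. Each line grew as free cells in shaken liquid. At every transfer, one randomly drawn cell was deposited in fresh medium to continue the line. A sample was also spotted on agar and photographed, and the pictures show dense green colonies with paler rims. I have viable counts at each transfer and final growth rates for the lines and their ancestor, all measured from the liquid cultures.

The photographs make me ask where each founder came from. When lines are continued by touching an agar colony, the spot touched matters. The depleted interior is thought to favor hardy, slow cells and the expanding border fast ones, so returning to one spot compounds that selection. Such experiments need the entire colony suspended before each passage.

Here the founders came from shaken liquid, and nothing on the agar was ever propagated. The cells had no fixed position for a transfer to favor. I can use the ordinary analysis and leave the protocol alone.

For each cycle I will take log₂ of the total viable cell count as the approximate number of generations, then sum over cycles. I will divide each line's growth rate by the ancestor's, subtract one, and divide by that line's generations. The mean across lines, with a confidence interval, is the change per generation I was asked for. My write-up will carry the usual qualification that faster mutants can gain between bottlenecks even in mixed liquid.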